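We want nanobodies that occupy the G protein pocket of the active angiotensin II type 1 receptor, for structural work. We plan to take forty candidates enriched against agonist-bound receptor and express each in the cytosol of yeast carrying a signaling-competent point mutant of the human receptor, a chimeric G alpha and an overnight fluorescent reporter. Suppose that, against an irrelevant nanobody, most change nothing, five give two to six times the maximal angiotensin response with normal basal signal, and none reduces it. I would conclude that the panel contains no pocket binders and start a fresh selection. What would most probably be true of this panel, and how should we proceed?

The proposed conclusion assumes that a nanobody in the G protein pocket must lower the reporter signal. It would compete with G protein at each receptor it occupies, but an overnight readout also depends on how many functional receptors reach the membrane and survive there. Human receptors often fold and traffic poorly in yeast, so there is considerable room for that number to rise.

A nanobody that stabilizes the receptor from the cytosolic side could enlarge this pool. If binding is reversible and occupancy incomplete, the rescued receptors would still spend time free to activate G protein, and the amplifying pathway could turn that into a net gain. A true pocket binder could therefore appear as an enhancer.

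The alternatives fit less well. General activation of the reporter or downstream pathway should tend to raise basal signal, which is normal. Higher agonist affinity alone should mainly shift potency, whereas the maximum has changed. Binding to another intracellular surface remains possible, but enrichment against agonist-bound receptor favors the cavity that opens on activation. The silent candidates say little, since they may fold poorly in the reducing cytosol, recognize the extracellular face or bind the mutant weakly.

The panel most probably does contain pocket binders, and the five enhancers are the best candidates. That is more likely than not, although the stabilization mechanism is an inference and need not apply to all five. A fresh selection should wait. Purify those five and test them on the receptor construct intended for structural work, looking for agonist-dependent binding or increased agonist affinity. Then check competition with Gq or a mini-Gq protein at a fixed amount of receptor, where changes in expression cannot mask blockade. Those that favor the active state and compete should advance to structure determination.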